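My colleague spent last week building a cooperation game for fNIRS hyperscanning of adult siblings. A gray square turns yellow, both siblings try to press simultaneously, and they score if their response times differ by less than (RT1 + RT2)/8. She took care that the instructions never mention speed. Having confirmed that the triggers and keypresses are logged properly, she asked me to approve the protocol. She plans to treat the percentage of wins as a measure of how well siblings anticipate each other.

A shared cue starts both siblings' reactions at once, and speeded reactions are naturally alike. Pairs who just race can therefore win most rounds while ignoring each other. Silence about speed leaves that strategy available, so I would request two main changes.

First, she should score a win when the raw gap is below (A1 + A2)/8. Each A equals (exp(RT) − 1)/2.5 for a response time under 1.6 s and equals RT otherwise, all in seconds. At 0.3 s, this cuts the margin from 75 to 35 ms, and players will feel no abrupt cutoff.

Second, she should add, "The task is harder if you respond fast," while withholding the calculation and the 1.6 s boundary. A 5 s planning period, a 6 s timeout, and penalties for premature or absent presses complete the design.

Racers may still win nearly half their rounds, and the record across labs is mixed, so the benefit is not assured. She should verify in a pilot that coordinating beats racing and that siblings outscore artificially paired strangers.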